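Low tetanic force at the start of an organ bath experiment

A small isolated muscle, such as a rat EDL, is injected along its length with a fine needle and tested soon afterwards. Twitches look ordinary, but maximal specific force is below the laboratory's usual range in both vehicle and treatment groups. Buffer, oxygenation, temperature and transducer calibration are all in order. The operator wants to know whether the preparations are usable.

The likely cause is the needle track. In a rat EDL, two lengthwise 30G passes can be expected to leave about 70% of normal maximal force, although the needle's area would suggest almost no loss. Normal twitches do not rule this out.

To confirm the cause, compare three equally handled groups at 100–200 Hz: no injection, needle without fluid, and vehicle.

If uninjected muscles are normal and the other groups are similarly weakened, puncture explains the deficit. Continue with a fixed needle path, compare treatments with vehicle, and normalize later responses to each muscle's post-injection baseline. Give absolute specific force as well.

If vehicle muscles fall well below the dry-needle group, examine the solution and volume. A total of 20 µL of saline should make no detectable difference.

To regain force, try reducing the number or length of passes first.

Evidence for the 70% figure is sparse, so substitute your own ratio. Do not assume it applies to larger muscles, other needles or paths, greater volumes, or injection in vivo followed by recovery.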